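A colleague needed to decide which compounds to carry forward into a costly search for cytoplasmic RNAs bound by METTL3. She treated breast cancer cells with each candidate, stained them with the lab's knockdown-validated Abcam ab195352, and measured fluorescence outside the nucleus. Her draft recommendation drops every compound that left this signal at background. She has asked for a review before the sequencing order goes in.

Dropping compounds with blank cytoplasm is the natural first move, but it could discard exactly the ones she wants. In immunofluorescence, ab195352 barely registers cytoplasmic METTL3, although it detects that pool on western blots. Knockdown only verifies the signal that is visible. She should repeat the staining with Proteintech 15073-1-AP, first confirming that it reports a cytoplasmic increase also seen in clean fractions and by anti-tag staining of tagged METTL3. She can then rank compounds by background-subtracted cytoplasmic gain. The sequencing order should wait for that ranking.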